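Use this method to test whether conserved A-to-I recoding is valuable in itself or merely substitutes for a preferred genomic G. Discarding sites that restore an ancestral amino acid as compensatory can understate adaptation, since ancestry shows only that G was once tolerated. In coleoid cephalopods, such sites are edited more often and more strongly than other nonsynonymous sites, possibly through compensation or tolerance of both variants.

In squid and cuttlefish, shared, strongly edited neural recoding sites can become G less often than compensation predicts. Editability is probably useful at some (one lab estimates roughly 10–40% if adaptation explains the whole deficit), although local sequence constraint could also slow substitution. Results differ between labs for unknown reasons: ancient recoding sites become G less often than synonymous edited sites in one analysis, more often in another.

First make that comparison in your own alignments. Vary the species set and the rule for calling ancestral editing, one at a time.

Then, as a first approach, test the null hypothesis that every site simply prefers A or G, separately for each ancestor-to-descendant path.

1. Infer ancestral editing without the tested descendant, because substitution to G erases the evidence. Require editing in at least two species off the path, at least one descending from that ancestor.

2. Count strongly edited (above 10%) nonsynonymous and synonymous ancestral sites, N and S, and their weak (below 5%) counterparts, Nw and Sw.

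3. Assume that weak sites prefer A and stronger unwanted editing is purged at least as efficiently. Then at most NA = S × Nw/Sw strong recoding sites prefer A, and at least NG = N − NA prefer G.

4. Measure background nonsynonymous and synonymous A-to-G rates, RN and RS, at similarly conserved unedited adenosines in edited genes. Do this separately within and beyond 200 bases of recoding sites.

5. Calculate the expected substitutions, NA × RN + NG × RS. This is a minimum only if background rates apply at edited positions and G-preferring sites substitute at least at RS.

6. Simulate the null a million times, including sampling error in rates and counts. P is the fraction of totals at or below the observed count.

In squid and cuttlefish, the deficit persists across alternative trees, editing cutoffs and distant backgrounds from edited genes. Repeat these checks before generalizing to other tissues or taxa. The test cannot identify individual adaptive sites or assess weak or species-specific ones. Sorting by ancestry remains appropriate for describing a site's history.

By default, keep sites regardless of ancestry, and treat a deficit that survives every check as collective support for useful editability. If it vanishes or reverses, report that dependence and give no adaptive fraction.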